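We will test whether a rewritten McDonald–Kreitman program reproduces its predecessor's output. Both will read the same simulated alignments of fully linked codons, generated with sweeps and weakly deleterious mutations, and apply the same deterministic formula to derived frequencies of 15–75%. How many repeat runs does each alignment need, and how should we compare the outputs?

This protocol excludes one end of a distribution, which matters when that end differs from the rest and the claim concerns the whole. Here, variants above 75% reflect harmful mutations being carried to fixation, so both programs may well overestimate adaptation.

However, your claim concerns only agreement. Identical inputs and cutoffs give correct implementations identical bias, which cannot create a discrepancy between them. The window can stay as drafted.

1. Run each alignment once per program, since repeating a deterministic calculation adds nothing.
2. Spend the effort on varied alignments, including variants at exactly 15% and 75%.
3. Require polymorphism and divergence counts to match exactly.
4. Accept the rewrite if the estimates also agree within rounding error.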